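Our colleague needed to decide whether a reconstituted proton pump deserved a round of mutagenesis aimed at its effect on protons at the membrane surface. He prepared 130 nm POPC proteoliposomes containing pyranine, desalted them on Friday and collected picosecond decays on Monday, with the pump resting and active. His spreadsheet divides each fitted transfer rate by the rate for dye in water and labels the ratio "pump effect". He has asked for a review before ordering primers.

Normalizing to dye in water is customary, but it credits the pump with whatever the vesicle itself does. Enclosure in POPC can take pyranine from about 9 to about 5 ns⁻¹ with no protein present. The probable cause is interaction with inner-leaflet lipid, which greatly outnumbers the dye. His ratio could therefore suggest nearly 50% inhibition from an inert protein, while weekend leakage could push it back towards one.

The choice of probe also undermines the decision. Being slowed by encapsulation does not make soluble pyranine sensitive to surface proton transfer, so identical resting and active decays would not rule out an effect. He should proceed as follows.

First, he should prepare dye-loaded vesicles without pump as the denominator, and gel-filter all preparations just before use.

Second, he should excite near 400 nm and detect at 440–470 nm, at a pH that leaves enough protonated dye given its pKa of about 7.1.

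Third, he should check filtered vesicles against unfiltered ones and free dye, holding buffer and pH constant. The latter two should look alike. A filtered sample that resembles them needs checking for external dye.

Fourth, he should obtain an effective rate from each initial decay, including the instrument response and letting a 5 ns⁻¹ guess range from 2 to 12 ns⁻¹. The tail is handled separately by multiplying intensity by exp(t/5.5 ns). Its late log-log slope approximates minus half the diffusion dimensionality, unless buffer scavenging interferes.

Fifth, since the expected halving is sparsely documented and binding is unproven, he should trust his own baseline and probe its cause through anisotropy, salt and dye loading. Any new lipid mixture, especially an anionic one, needs a new baseline.

Finally, he should repeat the resting and active measurements with lipid-tethered pyranine. The primer order should depend on that result.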